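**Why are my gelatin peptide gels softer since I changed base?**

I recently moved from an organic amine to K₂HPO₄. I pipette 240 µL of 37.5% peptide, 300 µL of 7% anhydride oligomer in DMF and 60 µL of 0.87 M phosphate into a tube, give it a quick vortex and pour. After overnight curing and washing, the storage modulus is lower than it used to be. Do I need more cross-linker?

Mix the peptide and phosphate on their own until completely clear, for at least 30 s, and add the oligomer last. Leave your amounts as they are.

You will see a white precipitate when the 60 µL of phosphate hits the peptide, probably because the local salt concentration is briefly very high. Thorough mixing dissolves it again. At present your oligomer is already reacting when that solid appears, so the network probably forms unevenly, which would explain the softness. Extra cross-linker would not remove that cause.

Once the liquid is clear, add the 300 µL of oligomer, start timing, vortex for 5 s and pour straight away. Resist reducing the phosphate to avoid the cloudiness, since you need it to keep the amines reactive. Also allow about three times your old gelation time, and use a spare disc to judge the cure.

This fix has not been checked across many formulations, so run your old base in parallel. After washing, swollen modulus, water content and salt-corrected dry mass should be roughly alike, although a pre-derivatised oligomer may leave less dry mass.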